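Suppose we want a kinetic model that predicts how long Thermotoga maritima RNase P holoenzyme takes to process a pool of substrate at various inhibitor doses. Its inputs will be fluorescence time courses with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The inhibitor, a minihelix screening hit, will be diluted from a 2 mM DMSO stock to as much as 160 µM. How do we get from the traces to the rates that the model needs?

Begin with what produces a trace. In solvent condition s, let U(s) and C(s) be the signals of uncleaved and fully cleaved substrate. When a fraction x has been cut,

F = U(s) + x[C(s) − U(s)].

For starting substrate concentration S₀, the initial rate is therefore

v = S₀ × (initial slope)/[C(s) − U(s)].

Solvents can change fluorescence, so each condition needs its own U and C.

Next, write the rate as v(s, I) = v₀ × a(s) × g(s, I). Here v₀ is the solvent-free rate, a is the fraction of activity left by the solvent, and g is the fraction of that remainder left by inhibitor dose I. Dividing by the solvent-only rate, v₀ × a, leaves just g. The normalized curve starts at 100% however small a is, while a model using that control as its uninhibited rate overestimates the baseline processing time.

Can we assume a = 1? With the minihelix in high Mg²⁺ and salt we can, up to 30% DMSO. With the mimic in this buffer, working experience puts the limit near 2%, and our top dose brings 160/2000 = 8%. We must measure a:

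1. Before making the dosing stocks, run inhibitor-free triplicates with no solvent, 8% DMSO and 10% PEG 200.
2. Convert the slopes to rates with each condition's standards, and require clear cleavage without solvent.
3. Calculate a = v(s, 0)/v₀. A value reproducibly below 1 establishes solvent inhibition, though not its mechanism.
4. If DMSO gives a ≈ 1, keep it.
5. Otherwise, examine PEG 200. It serves for dose-response work with the mimic, but that practice has no direct rate comparison behind it, so require a ≈ 1 and a fully dissolved inhibitor. If both hold, make the stocks in PEG 200 and assay at 10%. If either fails, concentrate the DMSO stock and titrate DMSO down until the rate matches v₀.

Collect the dose series in the condition that passes, with solvent-free wells alongside, and give those calibrated rates to the model.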